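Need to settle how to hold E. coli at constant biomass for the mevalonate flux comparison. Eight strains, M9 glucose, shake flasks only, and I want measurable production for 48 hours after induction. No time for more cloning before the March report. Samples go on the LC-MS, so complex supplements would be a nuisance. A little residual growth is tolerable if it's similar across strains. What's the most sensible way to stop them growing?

I would use nitrogen starvation, by resuspending induced cells in M9 glucose without ammonium chloride. It stops all eight strains the same way and adds nothing to your LC-MS background, and mevalonate itself needs no nitrogen.

Grow in normal M9 to an OD600 of about 0.5 and induce for three to four hours before the shift, because starved cells make little new enzyme. Wash twice in nitrogen-free medium and resuspend at a matched OD of 1 to 2 with inducer and 10 g/L glucose, filling baffled flasks to a tenth of their volume. Expect a small initial rise in OD.

Sample triplicates at 0, 3, 6, 12, 24 and 48 hours for mevalonate, glucose, OD and pH, since acid can overwhelm M9. Glucose uptake drops sharply without nitrogen, so compare early specific rates and yields as well as final titres. Normalise to starting biomass or protein, because stored glycogen inflates OD.

Pilot your strongest and weakest producers first. If production fades too soon, try sulfur starvation by replacing magnesium sulfate with the chloride, or magnesium limitation. Both often sustain higher glucose uptake, though the arrest can be less sharp. Phosphate starvation also works but needs a replacement buffer such as MOPS, which is a nuisance in the MS.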